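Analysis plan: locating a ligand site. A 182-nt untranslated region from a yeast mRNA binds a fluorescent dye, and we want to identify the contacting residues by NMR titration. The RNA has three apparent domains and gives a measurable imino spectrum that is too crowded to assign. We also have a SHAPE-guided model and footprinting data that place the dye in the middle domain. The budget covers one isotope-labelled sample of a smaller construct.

The binding map is meaningful only if the construct folds like its parent, so unlabelled screening comes first. Cutting at modelled helix edges could release strands that mispair, or remove an essential nucleotide that SHAPE does not flag.

We will record a full-length 1D imino reference, then compare fragments lacking 10, 20, 30 and 40 nt at both ends under identical conditions, continuing to the middle domain. A fragment passes if it gains no peaks and retains all core peaks, provisionally those that any shorter fragment shows at full-length positions.

Failure will not end the series, because further trimming can remove a mispairing strand. We will recombine primers for asymmetric cuts in 10-nt steps, including lengths below the failures. Where neighbours bracket a change, even if both fail, we will extend the shorter one nucleotide at a time at one end, then try trimming the other.

The shortest passing fragment will be labelled after an imino NOESY overlay with the parent and a dye-binding assay. Evidence for this approach is narrow, and matching iminos cannot prove identical tertiary structure.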